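Chemical proximity switches are meant to bring two chosen proteins together on command. One uses a plant hormone receptor altered to obey a different compound. Given enough of the original hormone, however, it still recruits its partner weakly, probably because the alteration spares some binding.

Drug cocktails meant to disconnect rods and cones from the retina's output also fall short. Some neurons continue responding to light, probably because certain glutamate receptors are only partly inhibited, and the unwary investigator infers a separate light-sensing route. Both errors come from equating "disabled" with "absent".

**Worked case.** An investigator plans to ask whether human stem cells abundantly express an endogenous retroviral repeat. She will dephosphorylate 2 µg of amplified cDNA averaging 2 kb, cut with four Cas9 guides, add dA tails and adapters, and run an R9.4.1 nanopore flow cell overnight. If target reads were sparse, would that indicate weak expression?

The supposedly disabled component is the background cDNA. Like both kinds of receptor, it retains part of its function: dephosphorylation leaves about 3 pmol of ends bearing 3′ hydroxyls. These probably join one strand of the adapter, which then occupies a pore without delivering an insert. More than half the available pores show adapter, so even a plentiful transcript could give few reads. Weak expression would not follow.

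She should block those hydroxyls first, using 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL for two hours at 37 °C, followed by inactivation and purification. After dephosphorylating and cutting, she should digest bound Cas9 with thermolabile protease, which alone roughly quadruples yield, and inactivate it. She should interpret sparse reads only once early pore states show almost no adapter.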